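A hasty reader, seeing nanoparticles cross one lung cell culture later than another, concludes that its cells transport slowly. Yet cultures grown in air cover themselves with different depths of liquid, and a deeper covering may itself delay arrival. The general difficulty is that a readout credited to one property also depends on another.

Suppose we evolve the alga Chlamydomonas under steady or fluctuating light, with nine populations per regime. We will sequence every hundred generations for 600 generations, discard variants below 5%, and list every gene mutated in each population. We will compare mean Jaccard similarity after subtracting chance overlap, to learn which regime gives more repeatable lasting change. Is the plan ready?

These lists also mix two contributions, so unequal amounts of the unwanted one could decide the comparison. Match the parts:

- Crossing time corresponds to similarity, the shared genes divided by all genes hit.
- Cellular transport corresponds to repeatability of lasting change.
- Liquid depth corresponds to the number of private mutations detected only once.

Fluctuating light might favour more short-lived variants. If so, they will enlarge the denominator and make that regime seem less repeatable. Unlike liquid depth, their contribution can be removed from data already collected.

The plan therefore needs another analysis. A variant can exceed 5% once and vanish, and subtracting a tiny chance overlap leaves the dilution intact. Count each mutation's appearances before assigning genes. Compare regimes using all mutations and again using those seen at least twice, testing by permutation of populations. Report both effect sizes. Since mutations new in the last sample had no opportunity to recur, also check whether restoring the high-frequency ones changes the answer.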